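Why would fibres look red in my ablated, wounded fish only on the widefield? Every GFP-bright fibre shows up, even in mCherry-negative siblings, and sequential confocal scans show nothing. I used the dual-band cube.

This is almost certainly GFP bleeding through the dual-band cube. The red follows GFP brightness, appears in fish with no mCherry and vanishes on sequential confocal scans, so it isn't evidence of cells escaping ablation.

A dual-band cube passes both green and red emission. If blue light reaches the sample during the red exposure, GFP is excited, and a monochrome camera records it in whichever channel you've called red. Even with a colour camera or an extra red filter, the long emission tail of bright GFP can show up. Sequential confocal scanning avoids this because the blue laser is off while red is collected.

Here is what I'd do next:

1. Image an mCherry-negative, GFP-positive sibling through a single-band mCherry or Texas Red cube, with excitation around 560 to 580 nm and emission around 600 to 660 nm. The fibres should disappear, and if so, use that cube from now on.
2. If you only have the dual-band cube, excite one colour at a time. Switch the blue LED fully off for the red exposure, or add a single-band excitation filter if you have a lamp or white LED. Check the saved channel preset, which may be leaving both sources on.
3. Include an mCherry-positive vehicle fish at the same settings to confirm that you still detect real signal. Set the exposure on that fish and fix the display range, because autoscaling makes a faint leak look convincing in ablated animals.

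For images you've already taken, you can estimate the leak from the negative siblings. Subtract background, measure the red to green ratio in their fibres, and subtract that fraction of the green image from each red image. This only works with identical settings and no saturation, and I wouldn't trust it for faint residual mCherry. Use the confocal for those measurements, or if you can't separate the excitation.

If you sorted larvae for mCherry with this cube, recheck them, since some GFP-only fish may have slipped into your positive group.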